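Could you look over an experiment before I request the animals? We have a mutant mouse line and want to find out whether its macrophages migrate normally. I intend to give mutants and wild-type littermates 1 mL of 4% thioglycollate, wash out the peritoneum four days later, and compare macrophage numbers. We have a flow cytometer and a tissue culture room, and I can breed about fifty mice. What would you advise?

Add a four-hour exit challenge on the final day, and commit to a transwell assay whatever the counts show. A late count can miss even a substantial defect, possibly because cells that are slow to come in are also slow to go out.

1. Verify in a pilot that your LPS makes wild-type counts fall clearly.
2. On day 4, randomly give each genotype intraperitoneal LPS (1.25 µg in 250 µL) or PBS. Budget around ten mice per arm, depending on pilot variability.
3. After four hours, obtain absolute counts of live F4/80-positive macrophages, gating out eosinophils. The PBS animals supply your original comparison.
4. Test the genotype-by-treatment interaction on log counts. A smaller proportional fall in mutants suggests impaired exit, whereas significance in just one genotype establishes no difference.
5. From about six mice per genotype, seed 100,000 LPS-unexposed macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 underneath. Count the undersides at 18 hours.

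Conclude that migration is normal only when both assays' intervals fit within your preset equivalence limits.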